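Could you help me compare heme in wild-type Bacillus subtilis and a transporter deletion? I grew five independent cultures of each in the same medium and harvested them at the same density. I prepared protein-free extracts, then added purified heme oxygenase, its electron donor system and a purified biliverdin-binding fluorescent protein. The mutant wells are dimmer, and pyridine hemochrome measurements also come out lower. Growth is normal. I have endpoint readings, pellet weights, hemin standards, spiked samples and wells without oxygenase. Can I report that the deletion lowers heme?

Your oxygenase first meets the heme in an extract, after the cells are dead. That matters because this enzyme destroys what it detects. When cells express it during growth, even through promoter leakage, it can disturb heme differently in mutant and wild type, and a chemical assay will faithfully confirm the altered levels. Your cells grew without the sensor, so it cannot have changed their physiology. You can analyze the data you have in the usual way.

1. Subtract each extract's reading without oxygenase from its complete reaction. This removes background fluorescence, including signal from any biliverdin already present.
2. Convert the corrected readings to heme using the hemin standards, corrected in the same way. Check that every sample falls within the calibrated range.
3. Calculate recovery as (heme in spiked sample − heme in unspiked sample) / heme added. Similar, near-complete recovery in both strains shows that the mutant extract is not simply suppressing the signal.
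4. Account for dilution and extract volume, then divide by pellet weight. Average any repeated wells so that each culture contributes one value.
5. Take the natural logarithm of each value, and calculate d = mutant mean − wild-type mean. The mutant-to-wild-type ratio is R = exp(d).
6. Calculate SE = √(s²_mutant/5 + s²_wild type/5), where each s is the standard deviation of that strain's logged values. The 95% confidence interval is exp(d ± t × SE), using Welch's degrees of freedom for t.
7. Calculate the same ratio and interval for the hemochrome measurements, and present the two results together.

If the intervals lie below one, report that the deletion lowers extractable heme per unit biomass by 100 × (1 − R) percent under your growth conditions. There is no need to grow additional cultures with empty vector or without inducer.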